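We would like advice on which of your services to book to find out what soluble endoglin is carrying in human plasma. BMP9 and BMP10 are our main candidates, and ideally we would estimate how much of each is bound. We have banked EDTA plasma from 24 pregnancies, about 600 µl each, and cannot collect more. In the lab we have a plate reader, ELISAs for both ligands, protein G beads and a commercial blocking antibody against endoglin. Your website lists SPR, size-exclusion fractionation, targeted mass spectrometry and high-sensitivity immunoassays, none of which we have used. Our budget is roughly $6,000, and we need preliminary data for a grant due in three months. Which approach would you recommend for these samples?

We would book the high-sensitivity immunoassays and pair them with an endoglin pull-down in your lab. Bound BMP9 and BMP10 may be only a few pg/ml, probably too little for your ELISAs or targeted mass spectrometry. SPR measures binding between purified proteins, so it would not show what endoglin carries in plasma.

You will need an endoglin ELISA and a non-blocking capture antibody, since your blocking antibody may miss occupied endoglin or displace its cargo. It could also release one BMP and leave the other bound, so do not use it to estimate cargo from a rise in free ligand without first testing it on preformed complexes of each. Crosslink the new antibody to your protein G beads so plasma IgG cannot displace it.

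Spend the first month on purchased EDTA plasma, ideally from pregnant donors, with and without added endoglin and ligands. Start with 5 µg of antibody per 200 µl for two hours at 4°C, aiming for over 90% endoglin depletion. Wash briefly in cold buffer, elute in glycine at pH 2.5 and neutralize immediately into buffer containing BSA. Check that both ligands remain detectable after acid treatment and whether endoglin masks them in the assays.

Then thaw each study sample once, allowing 200 µl for capture, 200 µl for an isotype control and the rest for starting concentrations and a reserve. Confirm assay volumes with us first. Ligand recovered above the control gives a minimum estimate of the amount bound, because some dissociates during washing. Save the depleted plasma, as a matching loss there strengthens the result.

As a planning budget, allow $1,500 for reagents, $1,000 for the pilot and $3,500 for measurements, subject to a quote. Run six samples before committing the rest, and aim to finish by week ten.

If the pilot shows too little signal, pool samples by clinical group. If no capture antibody works, size-exclusion fractionation of one pool is the fallback, although co-elution only suggests binding. Either could support the grant, as could a well-controlled finding that little ligand is bound.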